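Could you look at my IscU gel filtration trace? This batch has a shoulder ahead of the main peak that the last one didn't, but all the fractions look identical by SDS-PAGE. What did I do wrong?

Probably nothing. An earlier shoulder with the same band is most likely IscU dimer, and the amount often varies between preps. I'd consider three causes, in this order:

1. Disulfides have formed between the exposed cysteines, which a reducing gel would hide. Treat with 5 to 10 mM fresh DTT for 30 minutes, and keep 1 mM TCEP in your buffers.
2. Some protein has retained a cluster, which can hold a dimer together. Look for a reddish tint or absorbance near 320 and 456 nm. If you need apo protein, treat with 10 mM EDTA plus DTT, then rerun the column.
3. The loading concentration or zinc content has changed. Concentrated IscU can self-associate, while zinc-free IscU is partly disordered and can elute early. Match your previous load and buffer, and check whether one equivalent of zinc sharpens the peak in a test aliquot.

The quickest check is to run shoulder and main peak fractions on a gel with and without reductant. Add 20 mM N-ethylmaleimide to the nonreduced samples before SDS so that disulfides can't form during heating. A band near 28 kDa that disappears on reduction points to the first cause.

If the shoulder persists, pool the main peak conservatively and reinject a little. If that runs cleanly, go ahead and use it.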